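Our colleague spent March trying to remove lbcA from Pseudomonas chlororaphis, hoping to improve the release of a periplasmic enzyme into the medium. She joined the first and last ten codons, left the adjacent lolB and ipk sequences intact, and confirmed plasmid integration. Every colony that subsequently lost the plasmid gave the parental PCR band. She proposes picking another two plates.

Change the allele before picking more colonies. Even an in-frame deletion can reduce expression of the essential lolB and ipk downstream, killing the mutants. Replace lbcA with aacC1 facing lolB, including its promoter but no terminator, and spare lolB's translation signals. Counterselect with gentamicin present, verify loss of vector and target, and leave the marker in. In P. aeruginosa, only this orientation succeeds where in-frame deletion fails. Promoter rescue is unproven and may not carry across species, so check downstream transcripts against the parent.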